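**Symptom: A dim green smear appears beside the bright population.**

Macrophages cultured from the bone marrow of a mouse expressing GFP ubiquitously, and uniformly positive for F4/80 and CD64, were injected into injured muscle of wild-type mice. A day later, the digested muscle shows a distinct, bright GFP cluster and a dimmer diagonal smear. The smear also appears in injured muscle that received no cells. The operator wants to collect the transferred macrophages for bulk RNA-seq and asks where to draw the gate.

**Likely cause.** The smear is ordinary host autofluorescence, as its presence in uninjected muscle shows.

**What to rule out.** Gating cannot establish identity when several cell types make the reporter. This happens in whole mpeg1.1:GFP zebrafish larvae, where the green fraction contains metaphocytes, dendritic-like cells, NK-like cells and neutrophils that express the gene themselves. Such sorts need an independent macrophage marker. Here the recipients have no GFP gene, and the donor cells were characterized as macrophages before transfer. Bright GFP therefore identifies the intended cells, and no further lineage reporter is required.

**Action.**

1. Select live singlets, so that dead cells and attached host cells are excluded.
2. Plot GFP against a neighboring empty channel, where autofluorescent events lie along the diagonal.
3. Use injured, uninjected muscle to place the gate around the bright cluster, clear of that diagonal.
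4. Rerun a small aliquot to confirm purity, and keep the same gate for every mouse.

Prepare the libraries as usual and describe them as transferred macrophages.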